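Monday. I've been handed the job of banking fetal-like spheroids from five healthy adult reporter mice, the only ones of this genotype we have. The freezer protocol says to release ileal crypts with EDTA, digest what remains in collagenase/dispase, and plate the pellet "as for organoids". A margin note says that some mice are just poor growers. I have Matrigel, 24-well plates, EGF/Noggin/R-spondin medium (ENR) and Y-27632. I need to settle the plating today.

I doubt the mice are to blame. Plating as for organoids traps the digest cells in gel immediately, and I could lose three or four of my five animals that way. They do much better if they first attach to a surface of set gel. Spreading might act like an injury signal, although that is unproven. Putting a base layer under a cell-and-gel mixture would still skip the attachment, and Y-27632 won't substitute for it.

So I'll set 180 µL Matrigel per well beforehand. I'll take up the washed pellet in liquid ENR, distribute 250 µL per well, and time a full hour in the incubator. Then I'll ease off the liquid, lay 120 µL gel over the adherent cells, wait for it to set, and add 500 µL ENR with 10 µM Y-27632.

At 48 hours I'll change to basal medium, and around day six I'll look for clear cysts. Later passages can go into normal domes.

The supporting evidence is slim, so I'll embed a little of each digest directly to see whether the advantage holds here.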